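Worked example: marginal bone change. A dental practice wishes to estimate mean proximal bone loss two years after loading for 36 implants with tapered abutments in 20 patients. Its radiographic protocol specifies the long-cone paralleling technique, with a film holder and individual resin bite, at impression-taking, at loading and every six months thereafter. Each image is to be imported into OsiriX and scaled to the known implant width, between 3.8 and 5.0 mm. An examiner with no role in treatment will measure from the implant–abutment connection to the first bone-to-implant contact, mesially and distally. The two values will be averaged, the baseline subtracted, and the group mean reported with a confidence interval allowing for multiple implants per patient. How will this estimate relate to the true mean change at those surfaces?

I'll start with the bone beside the implant and follow it onto the image. Projection leaves the buccal and lingual levels hidden, but the target is the mesial and distal surfaces, so that omission does no harm. Changing the beam angle could move the apparent crest, although the paralleling holder and individual bite keep the view nearly constant. Any stable offset from overlapping bone should largely cancel on subtraction.

Next the image becomes millimetres. Implant width is a short ruler, so I wonder about scaling error. Misreading a 4 mm width by roughly 0.1 mm gives a 2.5% error, or only 0.025 mm on a 1 mm distance. That is too small to matter.

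Then the examiner chooses the first bone-to-implant contact, which takes judgement. If I allow roughly 0.2 to 0.3 mm of error per reading, averaging two sides and subtracting baseline leaves about the same error per implant. Across 36 implants, that becomes roughly 0.03 to 0.05 mm. To bias the mean, the examiner would have to read follow-up images consistently differently from baseline, and with matched views and no role in treatment, I see little reason for a sizeable shift. The remaining scatter enters the confidence interval, which already allows for shared patients.

I expect the estimate to be approximately unbiased for the true mean proximal change, with measurement error probably within about 0.1 mm and an interval that fairly reflects the uncertainty. The report should name its baseline, using the loading image for loss since loading.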